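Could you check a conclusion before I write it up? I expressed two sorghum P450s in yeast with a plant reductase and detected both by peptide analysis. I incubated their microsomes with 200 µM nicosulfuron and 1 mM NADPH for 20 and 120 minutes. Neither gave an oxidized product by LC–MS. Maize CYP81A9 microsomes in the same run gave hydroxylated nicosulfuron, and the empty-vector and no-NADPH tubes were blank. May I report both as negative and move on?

Yes, you may. A microsomal blank needs a 24-hour whole-cell follow-up when microsomes have not been shown to reveal turnover of that particular herbicide. Pinoxaden and clodinafop, for example, can give product in intact yeast while giving none in microsomes. Your CYP81A9 reaction, however, oxidized the same substrate in the same format and run, and microsomes are the right starting point for nicosulfuron. You therefore need no feeding experiment. Report no detectable nicosulfuron oxidation under these conditions, list the controls and expression data, and go on to your next candidates.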